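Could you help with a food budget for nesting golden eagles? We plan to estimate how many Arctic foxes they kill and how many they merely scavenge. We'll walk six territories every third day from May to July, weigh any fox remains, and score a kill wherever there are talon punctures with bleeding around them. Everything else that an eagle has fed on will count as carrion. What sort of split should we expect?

Expect one that reflects the state of the remains as well as the eagles' habits. You are sorting cases by a mark on material that is being consumed while it waits for you. Whenever that happens, cases that have lost the mark slide into the default category, however they began.

Here the mark is wounded flesh, and the default is carrion. Eagles and corvids can strip a fox within four hours, so a three-day round will tend to make hunters look like scavengers. Nobody has a reliable figure for how much.

Some evidence may outlast the meal. A fox can die with feathers in its mouth, presumably from biting its attacker. Before moving the head, note whether the jaws are closed, then open them and search the teeth, cheeks, tongue and throat. Photograph any feathers, store them dry and have them identified, since foxes also eat birds. Then skin the back of the neck and the shoulders to look for punctures with hemorrhage, even if the skull is whole.

Count such talon wounds as kills, and eagle feathers in the mouth as probable kills if nothing points to another killer. Give your budget with and without the probable ones. Where you have only feeding signs, including ribs that an eagle may have severed, replace "carrion" with "undetermined".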